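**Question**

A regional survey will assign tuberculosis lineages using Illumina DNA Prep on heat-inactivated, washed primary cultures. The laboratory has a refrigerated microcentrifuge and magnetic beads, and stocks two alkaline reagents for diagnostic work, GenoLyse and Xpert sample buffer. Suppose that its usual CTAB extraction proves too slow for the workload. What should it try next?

**Model answer**

Both shortcuts seem to destroy what the assay needs, but detectable material often outlasts harsh handling. The detergent Empigen, for example, is expected to dislodge indirectly bound proteins from RNA, yet a complex clamped around the RNA stays put. Dismissing all alkali because tagmentation needs double strands would likewise forfeit a workable method.

Which reagent works cannot be deduced, and the mechanism is unknown. GenoLyse can give mapping and depth comparable to CTAB, whereas Xpert buffer fails despite high yields. Pilot GenoLyse with ten minutes at 95°C, ethanol precipitation and an equal volume of AMPure XP beads. Screen with a 600 bp mycobacterial PCR, which flags the Xpert failure, and accept the method on its sequencing results.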